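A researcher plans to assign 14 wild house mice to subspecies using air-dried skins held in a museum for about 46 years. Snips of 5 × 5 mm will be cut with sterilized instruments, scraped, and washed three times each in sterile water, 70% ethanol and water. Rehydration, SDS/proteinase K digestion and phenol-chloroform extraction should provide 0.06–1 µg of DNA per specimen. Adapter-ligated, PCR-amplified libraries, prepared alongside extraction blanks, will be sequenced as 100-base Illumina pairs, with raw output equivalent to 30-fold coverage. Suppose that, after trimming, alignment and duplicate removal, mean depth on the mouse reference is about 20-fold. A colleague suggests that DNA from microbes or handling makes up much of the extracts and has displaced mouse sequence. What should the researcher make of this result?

I'm comparing two different quantities here: the 30-fold figure counts every raw base, while the 20-fold figure counts only what survives trimming, aligns to mouse and isn't duplicated. Old skins can certainly carry microbial and human DNA, and blanks wouldn't reveal what was on the skins themselves. But about two-thirds of the raw output became usable mouse sequence, so all losses combined are only about a third. That third also includes adapters from short fragments, duplicates and unmappable reads. If foreign DNA made up even half the library, depth couldn't exceed about 15-fold.

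Could foreign reads be inflating the mouse depth? Microbial reads rarely align to mouse, and human reads do so mainly in conserved regions, far too little to supply this coverage. Library preparation could favour some molecules, so I can't infer the extract's exact composition, but DNA that never entered the library displaced no reads.

I'd treat this as a good result for 46-year-old skins. The libraries are predominantly mouse, with foreign sequence at most about a third and probably well below that. Twenty-fold depth is ample for subspecies assignment, so the researcher should proceed, checking that no individual specimen falls far below the mean.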